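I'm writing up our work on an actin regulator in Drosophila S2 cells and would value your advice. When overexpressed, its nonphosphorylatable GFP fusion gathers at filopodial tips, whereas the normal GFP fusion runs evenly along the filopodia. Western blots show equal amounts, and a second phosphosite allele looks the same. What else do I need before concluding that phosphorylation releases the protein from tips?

You need to repeat the comparison with an unrelated monomeric tag. Weak attraction between GFP molecules could retain just the variants that become locally concentrated, and neither equal blots nor another GFP allele tests that.

Replace GFP with mCherry in wild type and mutant, leaving the promoter, linker and position alone. Confirm wild-type function and similar expression, then compare background-subtracted tip-to-shaft ratios across all four. Pursue your release model if the difference survives. Otherwise, suspect the tag, and stain the untagged mutant with an antibody to learn which fusion is faithful.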